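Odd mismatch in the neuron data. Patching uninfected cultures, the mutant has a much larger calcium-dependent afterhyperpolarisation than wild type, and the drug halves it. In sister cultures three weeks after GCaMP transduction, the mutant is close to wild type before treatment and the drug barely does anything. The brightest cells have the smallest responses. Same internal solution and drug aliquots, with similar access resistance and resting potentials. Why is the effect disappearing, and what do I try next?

GCaMP is probably buffering the calcium that drives the afterhyperpolarisation, leaving little for the drug to reduce. The brightest cells responding least fits that, although viral toxicity or culture age could contribute.

1. Patch age-matched uninfected, GFP-only and GCaMP cultures of both genotypes, evoking identical spike counts. Loss with GCaMP alone implicates the sensor, while loss with GFP too implicates transduction.
2. Try three to ten times less virus and 7 to 10 days of expression, transducing later to preserve recording age. Exclude cells with filled nuclei.
3. Add 1 to 2 mM BAPTA internally in uninfected mutants, which should mimic buffering.

Plot amplitude against resting fluorescence, and confirm that the phenotype returns before trusting the imaging. Otherwise, use patching for the drug result and measure calcium separately with a low-affinity dye such as Fluo-5F.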